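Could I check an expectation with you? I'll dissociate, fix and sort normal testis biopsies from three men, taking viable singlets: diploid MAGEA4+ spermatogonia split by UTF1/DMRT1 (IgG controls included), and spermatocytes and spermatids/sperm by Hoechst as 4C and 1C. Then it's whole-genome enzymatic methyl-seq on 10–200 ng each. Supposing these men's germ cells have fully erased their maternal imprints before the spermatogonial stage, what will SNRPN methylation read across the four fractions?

Enzymatic methyl-seq reports the fraction of DNA molecules protected from deamination at each CpG, so each reading is an average over the genomes in that tube. The SNRPN imprinting control region is methylated on the maternal copy, giving about 50% in somatic cells. In the male germline that mark is erased and is not put back, because sperm must transmit the unmethylated paternal state.

That makes me wonder about somatic carryover, since Sertoli, Leydig or peritubular cells would bring methylated copies with them. But it would take roughly 20% somatic DNA to produce a reading of 10%, and a few percent contamination would add only a point or two. Your diploid fractions are selected for MAGEA4, a germ cell marker, against IgG controls. Somatic cells are not 1C, and few in the adult testis divide, so singlet gating should leave very few in the 4C gate. Excluding dead cells and washing also leaves little room for stray DNA. I don't see enough carryover there to mimic a stage difference.

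So I expect SNRPN to be essentially unmethylated in all four fractions from all three men, roughly 0 to 5%, with no trend from either spermatogonial population through spermatocytes to spermatids and sperm. Average across the CpGs of the control region itself, since the surrounding gene body can be heavily methylated and individual sites will be noisy at whole-genome coverage.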